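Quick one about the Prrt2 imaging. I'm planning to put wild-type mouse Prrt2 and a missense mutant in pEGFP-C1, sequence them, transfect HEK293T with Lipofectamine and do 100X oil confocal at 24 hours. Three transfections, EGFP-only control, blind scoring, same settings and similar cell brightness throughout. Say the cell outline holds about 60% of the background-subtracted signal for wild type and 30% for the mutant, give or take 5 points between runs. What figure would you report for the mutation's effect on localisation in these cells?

Let's imagine the figure turned out wrong despite clean controls, and work backwards. One thing our controls can't see is whether tagging and overexpression misdirect Prrt2. With pEGFP-C1, EGFP sits on the long cytoplasmic N-terminus, far from the C-terminal membrane anchor, and there is no cleavable signal peptide to obstruct. Both proteins carry the same tag at similar brightness, and wild type reaches the outline well. To create our difference, the tag would have to selectively strand the mutant, which is unlikely. Kidney cells could certainly traffic Prrt2 differently from neurons, but we're asking about these cells.

Next we ask whether green means intact Prrt2. Sequencing wouldn't reveal cleavage that releases a soluble fluorescent fragment. To turn 60% into 30%, at least half of the mutant's fluorescence would have to come from such fragments. We'd expect that to produce a conspicuous diffuse fill, including the nucleus if it were free EGFP. An anti-GFP blot could settle it if we saw that pattern, but nothing given suggests it.

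Finally, our outline is a few hundred nanometres thick optically, so it includes some cytoplasm and nearby ER. That affects the absolute percentages, but with the same outline rule, shared spillover tends to shrink the difference. Producing a 30-point gap would take a large, visible change in cell shape.

We'd therefore report that the mutation lowers the share of EGFP-Prrt2 signal at the cell outline by about 30 percentage points, from 60% to 30%, which is a halving, in HEK293T cells at 24 hours. If the 5 points is each construct's between-run standard deviation, the difference has a standard error of about 4 points and a rough 95% interval of 19 to 41 points. For the final interval, we'd use the three within-transfection differences if the constructs were run side by side.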